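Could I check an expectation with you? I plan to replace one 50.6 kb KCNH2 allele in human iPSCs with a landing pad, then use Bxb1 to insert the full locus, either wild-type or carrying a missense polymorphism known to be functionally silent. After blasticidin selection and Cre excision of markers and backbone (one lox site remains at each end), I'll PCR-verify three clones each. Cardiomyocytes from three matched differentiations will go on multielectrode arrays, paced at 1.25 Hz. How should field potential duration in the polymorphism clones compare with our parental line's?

Let's draw what we end up with: one untouched KCNH2 allele, and one rebuilt at its native position, carrying the polymorphism and flanked by two lox sites. Field potential duration tracks repolarisation, which depends strongly on the hERG current. We know the substitution is functionally silent, so any shift would have to come from how we built the line.

Could the rebuilding alter expression? We restore the full locus, introns included, among its usual regulatory neighbours. Cre removes the parts most likely to interfere, namely the selection cassettes and bacterial backbone. To prolong repolarisation appreciably, we would need to lose a substantial share of that allele's output. A 34 bp lox site could do that if it interrupted a critical element, but nothing here suggests that these flanking sites do. Cre could also delete the whole insert if the two remaining sites were compatible, but such a clone would fail our PCR verification.

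Could selection and cloning change the cardiomyocytes? Blasticidin is gone long before differentiation, and although individual clones will vary somewhat, we have no reason to expect all three to shift in the same direction. Pacing at 1.25 Hz removes differences in beating rate, and our wild-type reinsertion clones undergo the same handling, so they would expose any effect of the procedure.

We should therefore expect field potential duration in the polymorphism clones to be essentially the same as in the parental line, within ordinary clone and differentiation scatter, with the wild-type reinsertion clones matching both.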